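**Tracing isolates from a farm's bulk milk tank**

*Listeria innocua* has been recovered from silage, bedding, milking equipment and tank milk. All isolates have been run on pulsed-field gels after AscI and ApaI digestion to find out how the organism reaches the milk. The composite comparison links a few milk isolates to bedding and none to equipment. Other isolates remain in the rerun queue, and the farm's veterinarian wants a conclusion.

Certain *L. innocua* clones yield clear AscI fingerprints yet consistently fail with ApaI. A comparison requiring both can therefore lose a strain from the milk and its source simultaneously. The main link may be sitting in the rerun queue.

**Action**

1. Bring back every isolate with a readable AscI lane and recluster on that enzyme (Dice, UPGMA, 1.5% tolerance). This matters most.
2. Redo ApaI once from a new plug, including DNA known to cut with it. A failed control means the run needs fixing. Failure with both enzymes suggests a bad plug.
3. If only the isolate's ApaI digest fails again, make "ApaI non-typeable" part of its pulsotype, distinct from "not tested", and confirm that the software keeps it.
4. Repeat the source comparison. Mark links based on AscI alone and sequence representatives, since shared failure cannot establish identity.

**Check**

Evidence comes from a few processing plants, and the frequency on farms is uncertain. Sort failures by AscI type and gel run. A type that fails across runs suggests a strain property.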